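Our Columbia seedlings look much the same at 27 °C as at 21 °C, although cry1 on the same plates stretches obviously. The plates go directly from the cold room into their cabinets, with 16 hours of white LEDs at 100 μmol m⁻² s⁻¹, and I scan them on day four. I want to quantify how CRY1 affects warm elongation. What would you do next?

This pattern arises because CRY1 masks warm elongation in young seedlings under bright, long days, so your answer would hold only there. Plan light level, timing and photoperiod together. Repeat both genotypes at about 10, and separately at 100 with four days at 21 °C before four at each temperature. In both, expect warmth to more than double Columbia's length, with cry1 now gaining less in percentage terms. That reversal is thinly documented, so confirm it yourself and report each regime separately. With 8-hour days, Columbia can roughly triple even at 150 without pre-growth.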